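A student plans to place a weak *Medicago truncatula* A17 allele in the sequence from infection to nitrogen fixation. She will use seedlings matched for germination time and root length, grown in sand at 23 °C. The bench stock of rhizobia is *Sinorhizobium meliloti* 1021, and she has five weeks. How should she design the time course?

Uneven seedling age could mimic slow nodulation, but her matching takes care of that. Less obvious is the temptation to let one established stock represent normal conditions. Such stocks have peculiarities of their own, which are readily attributed to the gene under study. Virologists meet this when a long-passaged mutant carries extra mutations that inflate its phenotype, and every replicate repeats the error.

Her unexamined background would be the bacterium. Strain 1021 is not an especially effective partner for A17, and could make her mutant seem stuck at initiation when a better partner would reveal trouble in maturation. Why this happens is unknown, as is how many alleles behave so.

A weak allele's apparent stage can change with the rhizobium even when wild type runs to schedule. She should therefore inoculate both genotypes with 1021 and, in parallel, highly compatible *S. medicae* WSM419, at equal density. With lacZ-marked versions, she can score infection threads around day 3, then primordia, white nodules and pink nodules around days 4, 10 and 18. Only defects found with both partners should determine the stage she assigns.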